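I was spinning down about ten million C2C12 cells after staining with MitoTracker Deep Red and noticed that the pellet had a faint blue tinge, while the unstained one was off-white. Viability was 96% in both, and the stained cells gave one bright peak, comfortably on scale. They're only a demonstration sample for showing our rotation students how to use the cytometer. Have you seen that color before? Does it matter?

That color is expected, and it doesn't matter for your demonstration. MitoTracker Deep Red absorbs red light, peaking around 640 nm, so the dye itself looks blue, as you can see in the DMSO stock. The name refers to its fluorescence. It accumulates in mitochondria, and ten million cells packed into a pellet can hold enough to see by eye.

With 96% viability in both samples and one bright peak on scale, there's nothing to fix. Resuspend at roughly one to two million cells per mL, strain them just before running because C2C12s tend to clump, and keep the tubes on ice in the dark. If you pellet them again, show the students the two tubes side by side. It's a handy way to explain why a dye that looks blue is excited by the red laser.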